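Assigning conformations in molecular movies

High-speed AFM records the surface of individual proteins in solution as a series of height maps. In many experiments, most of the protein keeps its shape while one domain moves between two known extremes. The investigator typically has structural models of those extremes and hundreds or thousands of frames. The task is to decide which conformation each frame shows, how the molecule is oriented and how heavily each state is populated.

Because a molecule moves between scan lines, its outline is ragged. Whole-image matching to static templates chases those edges and can choose wrong states, even with a known tip and restricted tilt. It may suffice for immobile molecules or coarse distinctions. Otherwise, proceed as follows.

Run molecular dynamics from points along the transition. Cluster the snapshots, aiming for RMSD below 2 Å within states and above 3 Å between them, and retain thousands of snapshots.

Render clean images at the experimental pixel size, varying position, plausible orientation, tip radius (1–3 nm) and half-angle (5–30°).

The decisive step is to render a distorted partner for each, drawing a new Gaussian displacement from the initial pose for every line. Start with standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane, with caps of 1.2 nm, 5° and 10°. Add 0–0.3 nm of white noise. Adjust the jitter to span the raggedness observed, erring high. Some excess does little harm, whereas a severe shortfall can leave roughly half the frames misassigned.

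Min–max scale the images and train a vision transformer with a state classifier and denoising decoder. The loss is 100 × mean squared error against the clean image plus classification cross-entropy. Allow at least a million images and a few GPU-days for each new protein.

Zero the background of real frames, then center, crop, scale and classify them. Only now determine orientation, by fitting the assigned state's central structure to the denoised image.

Finally, test on distorted images from held-out trajectories and merge confused states. Simulated accuracy is probably optimistic and experimental support is thin, so confirm that denoising preserves shape, attention rests on the moving domain, tilts are plausible and populations match independent evidence. High entropy of the state probabilities, −Σp ln p, can flag unsampled conformations, although distortion across the domain can still cause confident errors. Neither tip-induced deformation nor conformational change within a frame is modeled.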